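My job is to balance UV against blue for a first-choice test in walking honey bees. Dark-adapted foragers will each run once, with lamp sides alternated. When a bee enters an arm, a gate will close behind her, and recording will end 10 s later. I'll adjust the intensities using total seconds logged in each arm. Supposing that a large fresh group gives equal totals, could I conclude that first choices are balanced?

I'd be inferring one ingredient of a total from the total itself. That is risky when a second ingredient can vary in the opposite direction and make up the difference. With open arms, bees linger in UV, which is probably why equalising time dims it until only about a third enter it first. There I would have to calibrate on entries and inspect the time course separately.

But that trade needs stays of unequal length, and my gate makes every stay 10 s. No bee can leave or switch, and a late entrant contributes as much as an early one. Each arm's total is simply its number of first entries multiplied by ten.

So yes, equal totals would mean equal first choices, within sampling error. I'll match on time as planned and use those settings.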